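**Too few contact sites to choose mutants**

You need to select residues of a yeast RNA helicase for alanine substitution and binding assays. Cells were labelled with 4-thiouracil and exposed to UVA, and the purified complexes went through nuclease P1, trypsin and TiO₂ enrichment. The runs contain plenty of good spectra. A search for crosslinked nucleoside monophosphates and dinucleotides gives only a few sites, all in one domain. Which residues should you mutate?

**Likely cause.** Your map may lack its largest class of crosslinks. Although P1 leaves 5′-monophosphates, the leading adduct in this preparation can be one nucleotide bearing two phosphates. Neither monophosphate nor intact dinucleotide entries match it, so an apparently empty domain may still contact RNA.

**Remedy.** Rebuild the map before ordering primers.

1. Add C9H12N2O11P2 (+385.9916 Da), keeping the monophosphate (+306.0253 Da). This is the essential change.
2. Search both as cleavable adducts on any residue, with at least two missed cleavages and a 1% false discovery rate. Omit protein phosphorylation.
3. Inspect each candidate for several fragments showing unphosphorylated serine, threonine and tyrosine. A phosphopeptide with the monophosphate has an identical precursor mass.
4. Treat a parallel aliquot with lambda phosphatase, which acts poorly on nucleotides. Ordinary phosphopeptides, counted in a separate search, should fall sharply while diphosphate matches persist. If both vanish, suspect phosphopeptides.
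5. Choose residues whose crosslinks are localised by fragment ions.

**Limits.** Evidence for this adduct's dominance is narrow, and its origin is unsettled. Count matches by adduct to see how much it contributes to your map.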